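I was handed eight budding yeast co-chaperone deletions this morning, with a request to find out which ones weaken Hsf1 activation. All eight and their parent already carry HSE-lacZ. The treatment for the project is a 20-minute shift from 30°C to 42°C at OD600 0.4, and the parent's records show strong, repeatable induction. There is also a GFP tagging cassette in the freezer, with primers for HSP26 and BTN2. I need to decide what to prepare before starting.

I should go ahead with HSE-lacZ alone. Tagging two genes in nine backgrounds would add little to this answer.

When would I need those strains? I would need them if I were carrying a heat-tested reporter over to other stresses. The synthetic construct can pick up peroxide yet overlook glucose starvation, while Hsp26-GFP and Btn2-GFP can have the opposite gap. Then I would build both kinds, qualify them stress by stress, and accept either response, since demanding a match could lose both. Reports on those gaps conflict, so I would check them in our parent first.

But my only treatment is heat, and at OD600 0.4 the cells are exponential. Any of the three should do under those conditions, and mine already works.

I'll grow independent cultures of each strain, heat half of each, and keep the other half at 30°C. I'll measure β-galactosidase per milligram of protein, divide heated by unheated, and compare with the parent run that day. I'll report basal activities too, because a raised baseline can shrink the ratio.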